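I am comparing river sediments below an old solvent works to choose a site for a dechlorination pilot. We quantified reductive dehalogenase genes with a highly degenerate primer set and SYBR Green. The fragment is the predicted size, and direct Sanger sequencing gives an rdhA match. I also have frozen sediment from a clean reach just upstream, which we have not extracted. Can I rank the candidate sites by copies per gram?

Hold off on ranking, because unrelated amplicons may inflate each site's signal differently. The dye counts them all, and your two checks can pass even when most sequence types are not identifiable as rdhA.

Measure the upstream sediment as background. Deep-sequence its product alongside those from your candidate sites, and identify reads using a general nucleotide database. Scale each count by the share of quality-filtered reads confirmed as rdhA. This is not a validated correction, but it tests whether sites still exceed background. If they don't, or the share is small, retest with primers based on confirmed local sequences.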